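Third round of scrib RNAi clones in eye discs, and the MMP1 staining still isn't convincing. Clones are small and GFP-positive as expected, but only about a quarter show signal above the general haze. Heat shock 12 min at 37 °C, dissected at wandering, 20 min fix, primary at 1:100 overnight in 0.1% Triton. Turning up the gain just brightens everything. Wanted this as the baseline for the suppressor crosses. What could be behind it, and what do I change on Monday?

My best bet is a weak stain on top of a modest signal. Clones lacking scrib get outcompeted, so the survivors at wandering may be those with the least knockdown and JNK activity. Even good staining won't label them all.

On Monday, stain a positive control and a no-primary control alongside your clones. RasV12 scrib discs are ideal, or use wing discs pinched through the larval cuticle 6 to 8 hours earlier. Check any trachea on your old slides too, since they normally express MMP1.

- If the positive control is dim or hazy, fix the stain. Assuming you use the DSHB monoclonals, mix 3A6B4, 3B8D12 and 5H7B11 equally. Check the format, because 1:100 suits concentrate, while supernatant may need 1:10 to 1:50. Keep the 20 minute fix, using fresh 4% formaldehyde, then block for an hour in 5% goat serum and wash four times for 15 minutes in 0.3% Triton after each antibody.
- If the no-primary control is hazy, spin down a fresh, cross-adsorbed secondary and use it at 1:500. Score single confocal sections, since projections add background.
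- If the controls work but the clones look like normal epithelium, suspect weak knockdown. Check for Scrib loss or disrupted aPKC, move larvae to 29 °C after heat shock, and add UAS-Dicer-2 if needed.
- If clones are rounded, extruding or Dcp-1 positive, you are probably catching the remnants. Heat shock staged larvae about 48 hours after egg laying and compare discs 48 and 72 hours later. A 20 minute shock gives more clones, and merged patches tend to survive better.

For the baseline, measure MMP1 intensity inside the GFP mask relative to neighbouring tissue, plus clone area, in 10 to 15 discs at fixed settings. Include a neutral UAS transgene so that Gal4 dilution doesn't pass for suppression.

If it stays marginal, switch to the TRE-DsRed reporter, or drive the RNAi with ptc-Gal4 in wing discs for a reproducible stripe.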